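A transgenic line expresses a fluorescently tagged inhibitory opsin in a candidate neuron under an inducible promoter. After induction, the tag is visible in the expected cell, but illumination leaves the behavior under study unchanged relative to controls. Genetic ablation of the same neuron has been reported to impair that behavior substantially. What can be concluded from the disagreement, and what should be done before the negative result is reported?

Very little can be concluded about the neuron yet, because a visible tag demonstrates expression but not silencing. There are three main explanations, in order of likelihood.

- The neuron was not adequately inhibited. Light, retinal or surface expression may be insufficient, and chloride channels can even excite where intracellular chloride is high. Measure irradiance, supply retinal if the organism needs it, check membrane localization and allow longer after induction. In C. elegans, retinal fed only before induction can run out before an opsin such as Arch accumulates, leaving it fluorescent but inactive. If feeding stopped early, refeed for at least 3 hours and retest.
- The manipulations really differ. Ablation removes developmental roles, electrical coupling and tonic release, whereas brief inhibition may spare these or miss the relevant period. Illuminate before and throughout the behavior, and compare with ablation in adults.
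- The ablation result is misleading or depends on conditions, perhaps through damage to neighboring cells. Repeat it in your background and assay, which also shows that you can detect the deficit.

The most decisive check is to record from the neuron, electrically or by calcium imaging, and show that your illumination suppresses its evoked activity for the whole trial. If that is impractical, use an independent silencer, such as a chemogenetic channel or inducible tetanus toxin.

Report the effect size and confidence interval, with uninduced and opsin-free controls under identical light. With silencing verified and ablation reproduced, you can say that the neuron's acute activity is dispensable under these conditions. Otherwise, say only that illumination had no detectable effect.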